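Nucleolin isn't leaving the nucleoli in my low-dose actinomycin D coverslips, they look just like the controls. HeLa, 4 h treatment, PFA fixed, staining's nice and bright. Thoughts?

I'd suspect the actinomycin D first. Four hours at an effective dose should leave HeLa nucleoli smaller and rounder, so compare your existing coverslips by phase contrast or look at the DAPI-poor holes. If those are unchanged too, the cells probably saw too little active drug. It is light sensitive, and dilute solutions lose material to plastic. Use a fresh DMSO stock, dilute just before dosing and recheck the units: the usual 5 nM is about 6 ng/ml.

If the nucleoli have shrunk, the bright staining may be hiding a partial shift. Nucleolin is abundant, and plenty can remain nucleolar at low doses, so saturated images can look identical. Reimage with no saturated pixels and the same settings throughout, then measure the nucleolar to nucleoplasmic intensity ratio in 50 or so cells per condition. You can do that today without treating anything.

Less likely, you're losing the released protein during staining. Nucleoplasmic nucleolin washes out readily if detergent goes on before fixation is complete, leaving mainly the nucleolar pool. Skip any pre-extraction, fix in 4% PFA for 15 minutes at room temperature, and only then permeabilise with 0.2% Triton X-100 for 10 minutes.

For the next run, treat subconfluent cells for four hours with vehicle or 5, 10 and 50 nM fresh drug, plus 1 µM as a positive control that also inhibits Pol II. Include your old stock at the usual dose. Co-stain for NPM1, which usually gives a clearer shift into the nucleoplasm, and use fibrillarin or UBF to look for nucleolar caps. If only the fresh drug works, bin the old stock. If caps form and NPM1 moves while nucleolin stays, the treatment worked, and I'd use NPM1 as the readout or try a second nucleolin antibody.

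Should the images remain ambiguous, give 1 mM EU for the last 30 minutes. Losing nucleolar labelling while keeping the nucleoplasmic signal confirms selective Pol I inhibition, whatever nucleolin does.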